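Can a curve fit beautifully and give the wrong number? Watch a step in a polymer film flatten on a nonstick coating. The film slides as well as flows. If your equation forbids sliding, it explains the speed by making the polymer too runny, and the viscosity can be severalfold too low.

Or calibrate a voltage-sensitive dye by adding potassium to cells, calculating each voltage from borrowed ion permeabilities. Overstate sodium and chloride, and the calculated range narrows, so the dye looks too sensitive. In both cases, the fitted number has paid for an untested assumption.

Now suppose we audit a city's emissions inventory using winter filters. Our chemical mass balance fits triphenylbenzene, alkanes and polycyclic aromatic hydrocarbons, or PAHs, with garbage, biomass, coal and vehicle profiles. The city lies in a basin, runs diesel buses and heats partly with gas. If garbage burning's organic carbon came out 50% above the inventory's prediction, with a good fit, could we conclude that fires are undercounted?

We too have forbidden something that really happens, and a model denied one explanation stretches another. Leaving gas off the list is our ban on sliding. Garbage carbon is our viscosity, although here the known error runs upward. We could be faulting a sound inventory.

So we can't conclude that yet. Triphenylbenzene marks garbage smoke, but it doesn't pin the estimate when PAHs and alkanes are fitted too. Omitting gas that supplies just 1–2% of organic carbon can multiply garbage by 1.3–1.7, enough to cover our whole discrepancy, while unapportioned carbon falls and R² scarcely moves. Probably garbage is taking over the abundant PAHs from gas. Those factors rest on limited evidence, so don't divide by them. Put gas in the base run, compare with an otherwise identical run without it, and see whether the excess over the inventory survives.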